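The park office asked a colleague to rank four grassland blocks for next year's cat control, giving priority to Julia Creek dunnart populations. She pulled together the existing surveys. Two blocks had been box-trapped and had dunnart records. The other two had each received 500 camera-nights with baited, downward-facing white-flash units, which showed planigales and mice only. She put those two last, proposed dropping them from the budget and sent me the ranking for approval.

I would hold the ranking, because it may simply reflect which equipment each block received. These cameras can pick up other small mammals freely while detecting resident Julia Creek dunnarts at around a tenth of the nightly box-trap rate. The planigales and mice therefore give no grounds for withdrawing protection.

She first needs p, the number of independent dunnart events per working camera-night with that setup at occupied sites. The chance of any detection is then P = 1 − (1 − p)^n. At a rough rate of one event per 2,000 nights, 500 nights would miss a resident population about three times in four. Repeating the calculation with Poisson limits on the event count will show how uncertain that is.

The evidence is limited and other teams' results are mixed. She can check by alternating both methods in the two occupied blocks, taking camera bait away during trapping.

Meanwhile, she should label the camera blocks unresolved, quote P and keep them eligible for funding. Unless rats are saturating traps, she should box-trap both over several cool, dry-season sessions and then redo the ranking.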